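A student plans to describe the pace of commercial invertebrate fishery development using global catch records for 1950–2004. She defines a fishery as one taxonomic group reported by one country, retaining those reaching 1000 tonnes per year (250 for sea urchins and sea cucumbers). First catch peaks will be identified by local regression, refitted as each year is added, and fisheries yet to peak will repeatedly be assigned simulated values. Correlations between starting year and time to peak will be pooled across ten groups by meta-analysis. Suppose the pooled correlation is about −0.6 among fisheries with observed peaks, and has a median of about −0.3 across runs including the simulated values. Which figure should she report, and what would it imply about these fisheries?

Consider a sea cucumber population first fished in 1995. Boats arrive, removals rise each year, and its catch is heading for a peak in 2015. When the records stop in 2004, it is still in the expansion phase. An identical population first fished in 1960 has time to show its twenty-year rise. Among recent starters, only the fast ones can have observed peaks.

This effect is large. If starting years and times to peak were independent and evenly spread across the record's length, keeping only completed cases would produce a correlation of about −0.5. Much of the −0.6 could therefore come from the cutoff. Refitting year by year judges early and late peaks on similar information, while the simulated values restore the unfinished fisheries.

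Those values need to allow our population a realistic future. Its time to peak should be at least as long as its observed rise and be allowed to extend beyond 2004. Forcing peaks inside the record would rebuild the bias, but nothing in her plan says she will do that. A slowly growing recent fishery might also miss the tonnage threshold altogether. That should mainly affect the latest starters, so she can check it by dropping the last decade or two of starting years.

She should lead with the median of about −0.3, giving its spread across runs and the simulation rule, and show −0.6 only as the estimate inflated by excluding unfinished fisheries. Provided it stays negative with plausibly longer simulated times and without the latest starters, it indicates a modest tendency for newer fisheries to reach their first catch peak sooner. That leaves managers less time to respond, but it doesn't establish depletion, since markets and regulation can also make catches peak while the animals remain abundant.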